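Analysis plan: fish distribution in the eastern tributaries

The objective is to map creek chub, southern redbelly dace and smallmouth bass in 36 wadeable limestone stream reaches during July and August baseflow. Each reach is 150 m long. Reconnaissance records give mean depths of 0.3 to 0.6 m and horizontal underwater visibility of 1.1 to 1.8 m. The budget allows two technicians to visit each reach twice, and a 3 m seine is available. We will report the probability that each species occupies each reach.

Detection histories will come from daylight snorkeling, moving upstream at about 2 m per minute. We will not substitute seining in the hazier reaches, because reduced clarity lowers seine detection too, and only snorkeling benefits from these depths. For such fishes, snorkeling often gives two to three times as many detections and can retain an advantage near 1 m visibility. An occupancy model will relate logit detection to species, clarity, depth, depth squared, velocity and temperature. We will report (1 − p)², where p is per-visit detection, as the chance of missing an occupied reach.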